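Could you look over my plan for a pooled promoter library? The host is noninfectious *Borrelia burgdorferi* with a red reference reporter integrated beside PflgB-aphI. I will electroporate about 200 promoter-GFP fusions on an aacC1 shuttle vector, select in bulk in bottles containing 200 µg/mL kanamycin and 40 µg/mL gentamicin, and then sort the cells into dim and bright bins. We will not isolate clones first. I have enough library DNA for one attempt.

The PflgB-aphI beside your reference reporter matters here. Although it is a kanamycin marker, it can lift the minimum inhibitory concentration (MIC) of gentamicin from about 20 to about 80 µg/mL. At 40, host cells without a vector could fill your bottles and then crowd your dim bin. Plan on at least 80 µg/mL, and establish the dose before spending the DNA.

1. Grow your exact red host, a strain with neither marker, and an established aacC1 strain. The red host is the essential one, because an unmarked strain would make 40 look sufficient.
2. Lay out duplicate wells for final gentamicin concentrations of 0, 10, 20, 40, 80, 160, 320, and 640 µg/mL. Each receives 100 µL of drug at twice its final strength and 100 µL of culture at 20,000 cells/mL.
3. After at least four days at 34°C in 5% CO2, inspect five or more dark-field views per well. A single motile spirochete counts as growth.
4. Incubate for several more days and note which wells turn orange or yellow. The MIC is the lowest concentration that remains red with no motile cells.
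5. Pick a dose that meets or exceeds the host's MIC and sits well below the aacC1 strain's. That marker generally allows growth at several hundred µg/mL. If the host's MIC is 80, then 160 is sensible, although this twofold margin has not been validated. Keep kanamycin at 200 µg/mL.
6. Carry a no-DNA bottle at the library's cell density through the whole selection. Sort only if it shows no growth and PCR detects the construct in your pool.

The guide values rest on limited liquid-culture evidence from one background and have not been proved in sequential transformations. Your bottles will also hold far more cells for longer than the test wells do, so the no-DNA bottle is what tells you whether the dose held.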